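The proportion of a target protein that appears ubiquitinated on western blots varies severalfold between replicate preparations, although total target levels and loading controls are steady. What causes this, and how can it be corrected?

The likeliest cause is variable deubiquitination during harvest and lysis. Deubiquitinases (DUBs) survive ordinary protease inhibitor cocktails and can strip conjugates within minutes. Because the modified pool is usually small, it can change severalfold without visibly affecting total target.

Harvest a few dishes at a time, lyse directly in hot 1% SDS at near-neutral pH, and heat at 95 °C for five minutes. Shear the DNA and dilute tenfold into Triton buffer before any IP. For native lysis, work quickly on ice with 20 mM N-ethylmaleimide (NEM) and 5 mM EDTA. Make the NEM fresh, since it hydrolyses, and leave out DTT, which quenches it.

Next most likely is variation in the cultures. Standardise confluence, time since feeding and treatment timing, and use single-use aliquots of any proteasome inhibitor. If you transfect tagged ubiquitin, its expression is a major variable, so consider a stable line or endogenous detection.

The measurement itself can also vary. Large conjugates transfer unevenly, ubiquitin affinity resins can saturate, and the unmodified band is often overexposed before the ladder appears. Use a gradient gel, wet transfer and excess resin, and check linearity with a dilution series.

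To tell these apart, first rerun your existing samples in duplicate on one gel. If they now agree, the blotting was responsible. Otherwise, split one culture and prepare three lysates your usual way and three in hot SDS. Stronger, more consistent ladders in SDS implicate lysis, while agreement within both sets points to the cultures or day-to-day reagent differences. Probing the inputs for total ubiquitin shows whether the variation is global or specific to your target.

If some scatter remains, process all conditions of each replicate together and report the modified fraction relative to that replicate's own control.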